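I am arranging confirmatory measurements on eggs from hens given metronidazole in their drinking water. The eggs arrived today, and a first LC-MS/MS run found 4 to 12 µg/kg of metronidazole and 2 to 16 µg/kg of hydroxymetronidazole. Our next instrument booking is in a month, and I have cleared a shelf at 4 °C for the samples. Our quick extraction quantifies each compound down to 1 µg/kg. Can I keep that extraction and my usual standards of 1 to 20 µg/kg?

A run done that way could come out about 2.5 to 4 times too low and fail to confirm your weakest eggs. Expect a month on that shelf to cost around 60% of the metronidazole and 75% of the hydroxymetronidazole. Your quality checks would give no warning, since deuterated standards and fresh spikes enter the sample after the residue has gone.

1. Freeze the material today. Homogenise each egg separately, make sure each has an initial result, and put single-use portions at −20 °C. Both compounds hold for a month there, so your quick extraction and usual standards should serve. This step matters more than all the others.

2. If you can only refrigerate, forecast the lowest concentrations on the booking date. Metronidazole becomes 4 × 0.40 = 1.6 µg/kg, and hydroxymetronidazole becomes 2 × 0.25 = 0.5 µg/kg.

3. Set those forecasts against your limit of 1 µg/kg. The first leaves little room for variation, and the second is below it. Chilled samples would need something more sensitive, such as solid-phase extraction followed by concentration, validated to around 0.2 µg/kg.

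4. For that preparation, make standards in blank egg from below the lowest forecast to above the highest starting value. Levels of 0.2, 0.5, 1, 2, 5, 10 and 20 µg/kg would do, provided all lie within the validated range.

5. Borrow a little instrument time about ten days from now, while you can still change methods. Run replicate stored portions of these same eggs against fresh standards, and divide each result by its initial value to see what fraction remains.

6. Report the measured concentrations with storage duration and temperature.

Use the multipliers only for planning. They have little evidence behind them, and losses may vary with concentration and between shell eggs and homogenate. If your booking slips beyond a month, check the frozen portions for stability too.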